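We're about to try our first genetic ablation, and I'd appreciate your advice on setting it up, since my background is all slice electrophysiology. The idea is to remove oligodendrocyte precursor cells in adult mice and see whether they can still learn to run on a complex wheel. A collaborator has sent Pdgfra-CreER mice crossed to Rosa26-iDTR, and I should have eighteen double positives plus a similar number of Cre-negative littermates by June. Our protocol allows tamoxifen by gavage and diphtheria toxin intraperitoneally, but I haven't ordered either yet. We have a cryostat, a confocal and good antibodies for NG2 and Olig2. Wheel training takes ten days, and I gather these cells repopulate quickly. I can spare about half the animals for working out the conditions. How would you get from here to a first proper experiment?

I'd change the toxin route before starting. Pdgfra-CreER also targets fibroblasts in gut, lung, muscle and elsewhere, so intraperitoneal toxin risks serious illness and poor running unrelated to OPCs, possibly at doses too low to deplete the brain. Cre-negative littermates won't control for that.

1. Ask your collaborator which line this is and how much it recombines peripherally, and check Pdgfra in a body-wide expression atlas to choose which organs to collect. Apply now for an amendment allowing intracerebroventricular toxin, and agree humane endpoints with your vet.
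2. Order tamoxifen and unnicked toxin, freezing one toxin lot in single-use aliquots. Meanwhile, establish the wheel task in wild types.
3. Gavage both genotypes with tamoxifen in corn oil, around 200 mg/kg daily for four days, then allow two to three weeks for recovery.
4. Use six double positives to pilot two ventricular doses, perhaps 1 and 5 ng as starting guesses, lowest first and alongside Cre-negatives. Weigh daily and count NG2/Olig2 double-positive cells in corpus callosum and motor cortex around day four. Check Iba1 and meninges too, since meningeal and perivascular fibroblasts remain vulnerable. Ventricular toxin can leak into the circulation, so stain gut, lung, muscle and any other shortlisted organs for PDGFRα at both doses. Use this early harvest, as repopulation could hide a loss by day fourteen. Add CC1 staining in the brain, because oligodendrocytes made after tamoxifen inherit the receptor.
5. Give three more the better dose, run them on a normal wheel from day four, and collect them at day fourteen. I'd proceed if they run normally and depletion starts near 80% and remains substantial. Survivors can refill the tissue within one to two weeks, so include minipump delivery in the amendment.
6. Compare the remaining nine with nine identically treated littermates, balanced for sex and analysed blind. Record normal-wheel running before and after toxin, then complex-wheel speed and distance, and verify depletion in every brain. These numbers will detect only a large effect.

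If depletion won't last or the mice become ill, switch to Pdgfra-CreER with floxed Myrf, which blocks new oligodendrocyte formation without ablating fibroblasts and is established with the complex wheel. If your real question is whether learning needs new myelin, I'd start importing that line now.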